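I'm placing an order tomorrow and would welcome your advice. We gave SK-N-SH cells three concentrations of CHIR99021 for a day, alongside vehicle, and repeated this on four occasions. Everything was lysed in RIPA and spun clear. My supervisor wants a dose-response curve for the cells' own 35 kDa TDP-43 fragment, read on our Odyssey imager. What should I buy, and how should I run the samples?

Most people would order Proteintech 10782-2-AP, since it is widely cited, polyclonal and raised against a region overlapping the fragment. None of that guarantees sensitivity in resting cells. It can give a convincing 43 kDa band while missing the fragment, leaving your curve flat even if the true amount drops by over half.

Buy Abcam ab57105 instead, and proceed as follows.

1. Run a 4–12% gel, wet-transfer to PVDF, and incubate overnight at 4°C with a 1:1,000 dilution. Detect with a near-infrared anti-mouse secondary.
2. Begin with spare vehicle lysate, alongside a borrowed aliquot of the polyclonal if possible. The preference has not held in every lab, and you need a fragment band that stays quantifiable well below half strength.
3. Overexpose to find the fragment, but take each band's value from raw data where it is unsaturated. Check for spillover from 43 kDa and subtract local background.
4. Plot fragment/loading control, fragment/full-length and full-length/loading control against dose, with vehicle set to one.

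Your curve will describe soluble fragment only.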